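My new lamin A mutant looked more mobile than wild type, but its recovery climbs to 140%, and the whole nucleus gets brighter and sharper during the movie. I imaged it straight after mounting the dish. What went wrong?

That sounds like focus drift while the dish settled and reached stage temperature. The nucleus getting sharper is the giveaway: it moved into focus, so everything brightened, including the bleached region. That would inflate both the speed and extent of recovery, so you can't yet call the mutant more mobile.

Warm the enclosure and objective for at least an hour, then let the mounted dish settle for 15 to 30 minutes. Use hardware autofocus if you have it, or collect a small z-stack at each time point. Before bleaching, record an unbleached nucleus for five minutes and check that it stays sharp and within about 5% of its starting intensity. Wild-type lamin A at the rim recovers over hours, so even slight drift can swamp real recovery. Alternate mutant and wild-type dishes with the same settling time.

For analysis, subtract background and normalize the bleached region to the whole nucleus in each frame, then to the prebleach ratio. That may bring your existing curve below 100%, but it can't correct for imaging a different plane, so I'd repeat the experiment and check the wild-type movies for the same problem.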